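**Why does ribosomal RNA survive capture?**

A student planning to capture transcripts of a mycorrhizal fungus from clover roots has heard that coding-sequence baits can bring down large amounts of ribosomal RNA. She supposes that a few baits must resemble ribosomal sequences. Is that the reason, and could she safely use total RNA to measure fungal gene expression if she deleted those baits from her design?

The carry-through is known from Brugia malayi in mosquito tissue. There, total RNA captures spend many reads on rRNA and need about two to six times more sequencing to match the coding counts of poly(A)-selected captures. Why the rRNA survives is unknown. Resemblance to baits is only a possibility, and screening baits against rRNA has not been shown to help. Poly(A) selection, by contrast, removes nearly all of it.

Since laboratories report different outcomes, the student should measure the waste in her own roots. She should sequence a total RNA capture of her most sparsely colonized sample at low depth, then align it to plant and fungus together. Multimapping reads must stay in, as they reveal repeated rRNA loci, while genes overlapping rRNA must stay out of the coding total. Dividing her desired coding count by the product of the fungal-mapped and coding fractions gives the necessary depth.

If she can afford it, she should use total RNA. If rRNA displaces too many coding reads, she should capture a poly(A)-selected aliquot and change over if it yields more.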